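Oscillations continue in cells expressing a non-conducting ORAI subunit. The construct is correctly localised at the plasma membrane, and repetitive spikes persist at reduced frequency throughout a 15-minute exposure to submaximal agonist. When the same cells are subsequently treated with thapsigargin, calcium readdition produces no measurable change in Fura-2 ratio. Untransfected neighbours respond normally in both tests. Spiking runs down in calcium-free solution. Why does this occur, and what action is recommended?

The likeliest explanation is residual ORAI activity. Channels that mix mutant and native subunits may still conduct, and a flat add-back does not prove complete block. Entry too small to raise bulk Fura-2 signals can still refill stores between spikes, which fits the slower frequency and calcium-free rundown. Alternatively, the agonist opens a separate route, such as TRPC channels.

1. Add 1 µM gadolinium in phosphate-free, bicarbonate-free buffer during spiking, raising it to 5 µM if spikes persist, and confirm separately with 10 µM GSK-7975A. Rundown with both implicates residual ORAI.
2. Plot frequency against construct brightness. Slower spiking in brighter cells suggests incomplete suppression, so increase expression.
3. Compare manganese quench at 360 nm after agonist and after thapsigargin, since this detects entry that pumps conceal.

If spiking resists both blockers and entry is agonist-specific, knock down candidate TRPC channels. If results remain ambiguous or you need complete loss of ORAI entry, use ORAI1/2/3 triple knockout cells.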